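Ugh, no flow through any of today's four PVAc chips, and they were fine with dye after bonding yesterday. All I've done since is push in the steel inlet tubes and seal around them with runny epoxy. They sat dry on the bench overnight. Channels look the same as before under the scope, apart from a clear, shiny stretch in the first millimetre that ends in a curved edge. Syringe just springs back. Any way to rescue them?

Epoxy has almost certainly wicked into the inlets and cured. The clear, shiny stretch is the plug, and the curved edge is its meniscus. The syringe springs back because you're compressing trapped air against a dead end, so stop pushing before you split the bond. With only a millimetre blocked, there's a good chance of saving them by bypassing it.

Try one chip first. Make a new inlet 2 to 3 mm beyond the curved edge, opening just the cover layer with a sharp needle or a small drill bit turned by hand under the scope. Clear the debris and clamp a punched PDMS or silicone block over the hole to hold the tube. Feeding dye gently from the outlet should confirm the path is open and flush crumbs out. If the chips are too thin for that, cut across the channel beyond the plug with a fresh razor and connect at the exposed end. Chilling them briefly helps keep PVAc from smearing shut. Either way, note the shorter length if flow resistance matters.

If there's still no flow, inspect the outlet for a second plug, especially if you glued there too, and check that the syringe and tubing flow on their own. Don't try solvents or heat, because PVAc will dissolve or sag long before cured epoxy gives way. Where there's no room for a new port, remake the chip.

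For the next set, use a non-sag epoxy, or let five-minute epoxy thicken until it strings before applying it. Make the tubes a snug fit, seal the gap with a tiny collar of that thick glue, and let it set before adding more for strength. Keep the tube tip off the channel floor, which can also block flow. Glue one chip, watch its inlet under the scope for a few minutes, and test it with dye after curing before you do the rest.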